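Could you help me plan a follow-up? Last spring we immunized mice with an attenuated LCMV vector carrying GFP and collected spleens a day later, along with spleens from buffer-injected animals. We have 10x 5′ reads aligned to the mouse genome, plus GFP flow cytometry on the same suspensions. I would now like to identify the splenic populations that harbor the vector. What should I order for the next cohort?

Hold off on ordering, because your existing reads may answer this. Custom primers look necessary since LCMV RNAs are not polyadenylated, but unmodified oligo-dT picks them up well in cultured human blood cells. Your mouse-only alignment simply had nowhere to count them. Performance in tissue from immunized animals is unestablished, so begin with a pilot.

First, build a mouse reference with the vector's NP, GP, L, Z and GFP coding sequences as extra annotated genes. Realign a couple of immunized spleens and a buffer control.

Next, mark cells with any vector gene as positive. The control should be blank. Examine empty droplets and lymphocytes from the immunized mice too, and demand more counts if free RNA is creating background.

Then calculate positives over total cells per mouse and population, and see whether the ranking agrees with your GFP cytometry. If it does, process the remaining animals. Some infections may be missed, and a positive phagocyte may merely have engulfed infected material.

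I would buy specific primers only if clearly fluorescent populations still yield hardly any vector reads.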